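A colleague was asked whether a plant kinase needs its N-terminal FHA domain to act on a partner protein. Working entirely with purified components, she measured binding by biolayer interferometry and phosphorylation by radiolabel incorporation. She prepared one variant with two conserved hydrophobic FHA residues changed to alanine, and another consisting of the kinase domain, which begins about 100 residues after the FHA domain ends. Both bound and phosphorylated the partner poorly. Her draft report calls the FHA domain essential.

Most people would reach for those same two variants, and their agreement feels persuasive. Yet each can fail while the FHA domain is dispensable. Replacing hydrophobic residues may leave a badly folded domain that aggregates or gets in the kinase's way. The short variant has lost 100 additional residues that might contact the partner. Purified proteins and a quantitative instrument remove neither problem.

She should make a protein that begins immediately after the predicted FHA fold and includes every residue from there onward. She should then repeat both measurements beside wild type at equal concentrations, including a reference sensor for binding and a kinase-dead preparation for background phosphorylation.

If this protein binds and phosphorylates normally, the domain is unnecessary for that reaction in vitro, whatever the alanine variant does. Its role in the plant would remain open. If the protein fails, she should examine its folding and try a couple of nearby start sites before claiming a requirement. Until then, the word "essential" should come out of the report.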